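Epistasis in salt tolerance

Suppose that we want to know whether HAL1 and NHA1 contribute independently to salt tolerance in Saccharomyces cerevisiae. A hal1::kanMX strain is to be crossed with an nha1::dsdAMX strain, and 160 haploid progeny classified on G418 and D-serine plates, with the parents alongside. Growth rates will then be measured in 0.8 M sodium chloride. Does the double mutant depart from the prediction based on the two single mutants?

The analysis is a regression of log growth rate on the two genotypes and their product, but the NHA1 assignments must be checked first. Plate calls for dsdAMX can be wrong more often than antibiotic calls, and it is prudent to allow for one error in ten, possibly one in five. Since this estimate derives from a single locus in one cross, a local check decides what is needed.

With balanced alleles and a random, symmetric error rate e, the estimated effect of the locus and its interactions are multiplied by about 1 − 2e. At e = 0.1, an interaction appears about 20% smaller, and a weak one may be lost. Errors that depend on the HAL1 allele could also create a false interaction.

The customary controls cannot exclude such errors. Mistakes in opposite directions can cancel to give 1:1 segregation, duplicate pins repeat systematic mistakes, and the parents represent only two of the four genotypes. The procedure is therefore as follows.

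1. From the stocks to be phenotyped, take 20 progeny scored positive on D-serine and 20 scored negative, including both G418 classes in each set. Add both parents.
2. Test for both NHA1 alleles. Try three-primer colony PCR first, combining a flanking primer, a cassette primer and a primer inside the native gene, placed so that the two products differ in size.
3. Repeat any test that contradicts the plate. If even one mismatch is confirmed, type all 160 progeny and review the medium.
4. If none of n progeny disagrees, the 95% upper limit on the error rate is about 3/n, or 7.5% for 40. That allows up to about 15% shrinkage. Accept the plate calls if this is tolerable, and otherwise test more.
5. Record plate and PCR calls separately, correct disagreements, and leave unresolved genotypes missing.

Finally, fit the regression using these genotypes and the ordinary G418 calls, and report the interaction coefficient with its confidence interval.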